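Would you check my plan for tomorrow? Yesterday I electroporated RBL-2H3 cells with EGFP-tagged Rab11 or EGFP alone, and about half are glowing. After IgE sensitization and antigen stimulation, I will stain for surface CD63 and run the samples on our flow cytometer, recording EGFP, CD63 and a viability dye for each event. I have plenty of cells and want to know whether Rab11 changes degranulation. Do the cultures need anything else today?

They need nothing extra. Untransfected cells dilute an effect when secretion is pooled across a well, and that is when enrichment with G418 from 24 to 48 hours helps. Your cytometer records EGFP and CD63 in each cell, so you can already tell which responses belong to transfectants.

Go ahead as planned. Gate on live, single, EGFP-positive cells, and compare surface CD63 between Rab11 and the EGFP control at similar green intensities. Include unstimulated samples for both constructs and your usual compensation controls, then repeat with independent electroporations.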